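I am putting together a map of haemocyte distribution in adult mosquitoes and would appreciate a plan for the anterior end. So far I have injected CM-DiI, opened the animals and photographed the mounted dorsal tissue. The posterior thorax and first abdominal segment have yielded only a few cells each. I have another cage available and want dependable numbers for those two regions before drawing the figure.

Drawing the map now could show those regions as sparser than they are. Opening the animal ruptures flight muscle, which then stains with CM-DiI and drowns out the haemocytes beside it.

Use the spare cage to repeat those counts without dissection. Label as before, cold-anaesthetise, and hold each mosquito with its back facing the objective, wings out of the way and thorax uncompressed. Tally cells through the cuticle at once, between consistent landmarks, leaving any cutting until later. Plot these as visible haemocytes, because deep or pigment-covered cells may remain unseen.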